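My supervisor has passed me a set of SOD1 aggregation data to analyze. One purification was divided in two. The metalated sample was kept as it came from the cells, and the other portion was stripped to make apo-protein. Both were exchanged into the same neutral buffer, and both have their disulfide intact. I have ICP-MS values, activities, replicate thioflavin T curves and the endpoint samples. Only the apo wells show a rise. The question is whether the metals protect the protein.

Before I interpret this, I want to be clear about where the metals came from. These comparisons can go wrong when copper is added back to apo-protein, because it can oxidize free cysteines without lowering metal content or activity. The resulting preparation may resist aggregation for reasons other than binding. Here, the metalated sample acquired its metals in cells, and nothing was added back. There is no reconstitution step to investigate, so I can analyze the comparison in the ordinary way.

I will start by converting the ICP-MS values into copper and zinc per subunit. Copper sites are often only partly filled in cells, so I will quote the measured numbers. I will confirm that the apo sample has little residual metal and that the activities fit the copper contents.

Next I will check the plate record for matching protein concentration, temperature and shaking. Then I will subtract the buffer and dye blanks and plot each well separately, since averaging curves with different lags distorts their shape.

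For each apo well, I will extract a lag time using one definition throughout, and report the median and spread. For the flat metalated wells, I will record that no rise occurred before the run ended. I will not assign them a lag time that was never observed.

After that, I will spin down the endpoint samples and compare the soluble protein remaining, as I would for any dye assay, to confirm that fluorescence reflects aggregation.

If those routine checks agree, I will write that SOD1 carrying its cell-acquired metals resisted aggregation over the period tested, while the apo-protein aggregated. I will give the occupancy, buffer, disulfide state and run length, and note that the replicates came from one purification. That supports the straightforward conclusion that the metals protect the protein under these conditions.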